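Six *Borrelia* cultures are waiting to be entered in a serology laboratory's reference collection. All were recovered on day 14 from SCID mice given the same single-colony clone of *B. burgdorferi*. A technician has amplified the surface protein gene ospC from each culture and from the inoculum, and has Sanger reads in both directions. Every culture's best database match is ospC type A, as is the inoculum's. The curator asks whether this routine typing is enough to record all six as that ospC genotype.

The detail that matters is the locus. In *B. burgdorferi*, ospC is a single gene on the plasmid cp26, with no archive of silent copies waiting to replace it.

To see why that settles the approach, consider how a read is formed. A PCR product samples the templates in a culture, and the base caller reports the strongest signal at each position. A best match therefore identifies the majority allele. It describes the whole culture when other alleles have neither entered at the start nor arisen in quantity. With equal growth, their expected share is roughly the starting share plus the rate of change multiplied by the number of generations.

At the vmp expression locus of *B. hermsii*, gene conversion continually supplies new alleles, with or without antibodies. Mixtures can exceed that simple estimate and should be expected in SCID mice by day 10. The vlsE locus of *B. burgdorferi* also diversifies in such mice.

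Here, the single-colony origin makes the starting share effectively zero. Acquiring another ospC type would require DNA from a different strain, and none was present. Ordinary point mutation is far too rare to alter the type in two weeks. The majority allele can thus stand for the culture, and the usual procedure applies.

1. Check that the no-template control is blank and that each sample gave one product of the expected size.
2. Trim the poor-quality ends of the reads and make the normal check of trace quality.
3. Assemble the forward and reverse reads for each culture.
4. Align each consensus with the inoculum sequence and the type A reference.
5. Record each matching culture as ospC type A.

There is no reason to sequence dozens of amplicon clones or repeat the work with an earlier harvest. Routine typing answers the curator's question.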